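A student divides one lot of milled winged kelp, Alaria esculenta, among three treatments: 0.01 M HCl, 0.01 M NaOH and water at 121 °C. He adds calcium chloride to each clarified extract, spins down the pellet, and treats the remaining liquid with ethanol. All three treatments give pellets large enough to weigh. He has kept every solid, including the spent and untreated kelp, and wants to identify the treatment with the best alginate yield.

**1. Can he choose the treatment with the heaviest pellet?**

No, because the pellets may differ greatly in composition. The two mild reagents dissolve fucoidan but little alginate, which probably stays calcium-bound in the wall. Their pellets can be chiefly other substances, with fucose outweighing mannuronic acid. Treating them as alginate may inflate yield severalfold, conceivably tenfold or more. That range rests on sparse evidence and cannot serve as a correction factor. The hot-water pellet needs analysis too, and low fucose alone would not prove it pure.

**2. How does he obtain yields that he can compare?**

He washes both precipitates from each treatment and records their dry masses, along with those of the starting kelp and residue. He digests a sample of each for an hour in 72% sulfuric acid at 30 °C, followed by an hour in 4% acid at 121 °C. An alginate of known composition goes through the same digestion to show how much of each uronic acid survives.

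He then determines ash and uses anion-exchange chromatography to quantify mannuronic and guluronic acids (alginate), fucose (fucoidan) and glucose (laminarin, plus cellulose in the kelp). With M and G as the two uronic acid mass fractions, each divided by its recovery, he calculates:

Yield (%) = 100 × pellet mass × 0.907 × (M + G) ÷ dry kelp mass.

He specifies whether the denominator is raw or pretreated kelp.

**3. What must he check before naming the fractions?**

He repeats the calculation for the ethanol solids, since alginate can remain dissolved after calcium addition and form a substantial part of the supposed fucoidan and laminarin. Next he checks that, for each sugar, the total in both precipitates does not exceed starting mass × starting fraction − residue mass × residue fraction. Percentages alone would ignore the mass lost during extraction. He then names each fraction by its sugars, listing any unanalysed pellet as "CaCl₂-precipitated solids, alginate content undetermined".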